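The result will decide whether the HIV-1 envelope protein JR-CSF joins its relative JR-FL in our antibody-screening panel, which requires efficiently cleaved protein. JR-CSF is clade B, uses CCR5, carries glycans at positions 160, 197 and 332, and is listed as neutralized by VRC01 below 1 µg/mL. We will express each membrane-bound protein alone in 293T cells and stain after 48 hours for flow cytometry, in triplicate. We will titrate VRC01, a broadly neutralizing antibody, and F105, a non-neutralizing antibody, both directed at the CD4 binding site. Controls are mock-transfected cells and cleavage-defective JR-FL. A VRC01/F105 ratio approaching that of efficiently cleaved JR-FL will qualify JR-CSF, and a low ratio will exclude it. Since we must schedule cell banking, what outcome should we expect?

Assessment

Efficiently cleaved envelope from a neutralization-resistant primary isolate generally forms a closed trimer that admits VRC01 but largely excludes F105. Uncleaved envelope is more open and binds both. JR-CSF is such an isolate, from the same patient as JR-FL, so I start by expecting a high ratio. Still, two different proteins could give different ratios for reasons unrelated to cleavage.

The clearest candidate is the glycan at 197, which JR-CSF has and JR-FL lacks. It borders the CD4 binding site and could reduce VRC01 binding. Does the neutralization figure rule that out? It shows that VRC01 can disable a virion's few spikes during a warm incubation, whereas bright staining needs many sites to be occupied after washing. If shielding leaves both VRC01 and F105 near background, their ratio says almost nothing about cleavage, and neither JR-FL control would reveal why.

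Reasoning gives me that suspicion but not the size of the effect. It is through experiment that JR-CSF has been found to stain only marginally with both antibodies while being well expressed and efficiently cleaved. How often other isolates behave this way is unclear, since the evidence is thin. Staining with 2G12, which binds elsewhere and largely ignores cleavage, would distinguish a hidden site from scarce protein.

I expect, with fair confidence, a weak VRC01 signal that could wrongly exclude JR-CSF. Keep its banking slot, and qualify it by strong binding of cleavage-dependent PGT151 and weak binding of F105, each normalized to 2G12 and compared with the JR-FL controls. Confirm before banking that surface protein blots mainly as gp120, with little gp160.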